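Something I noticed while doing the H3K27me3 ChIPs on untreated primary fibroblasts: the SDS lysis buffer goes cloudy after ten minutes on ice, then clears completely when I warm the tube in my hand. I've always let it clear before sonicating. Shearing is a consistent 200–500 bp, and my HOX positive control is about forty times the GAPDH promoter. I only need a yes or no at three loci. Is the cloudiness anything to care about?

No, it's harmless. SDS comes out of solution in the cold and redissolves on warming, which is exactly what you're seeing. Letting it clear before sonicating is the right thing to do, and a brief warming in your hand won't hurt crosslinked chromatin.

Your results bear that out. Consistent 200–500 bp fragments show that lysis and shearing are working, and fortyfold enrichment of HOX over the GAPDH promoter is plenty for a yes or no on H3K27me3. I wouldn't change the protocol.

The one place to keep an eye on it is the cold spin after sonication, since precipitated SDS can pellet with the debris and take some chromatin along. If a sample has clouded again by then, warm it until clear and spin at about 10–15 °C. Once you dilute to around 0.1% SDS for the IP, it should stay dissolved in the cold room.

Go ahead with your three loci, running them as percent input beside HOX and GAPDH from the same IP. Signal near the GAPDH level is a no, and signal reproducibly well above both GAPDH and IgG is a yes. If one lands only two or three times above background, try a second primer pair a kilobase or two away, since H3K27me3 forms broad domains and a real positive should show up there too.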